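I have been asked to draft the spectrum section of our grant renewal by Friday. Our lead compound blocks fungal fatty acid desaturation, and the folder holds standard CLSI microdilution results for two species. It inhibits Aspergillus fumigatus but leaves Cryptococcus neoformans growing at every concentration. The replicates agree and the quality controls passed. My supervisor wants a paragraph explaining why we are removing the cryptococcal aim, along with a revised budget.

Before cutting that aim, I need Cryptococcus retested in 5% CO2 alongside air. Our CLSI plates saw about 0.04% CO2, far below the level in tissue. CO2 remodels this yeast's membranes, and a desaturation inhibitor can look inactive without it. Replicates grown in air would all share that error.

I will request duplicate dilution plates in MOPS-buffered RPMI, free of serum and Tween 80, inoculated from one suspension. Each atmosphere gets one plate for 72 hours at 35°C. After checking pH and control growth, we will read the minimum inhibitory concentration (MIC) as complete visual inhibition against each plate's own drug-free wells.

If the air MIC divided by the CO2 MIC is repeatedly four or more, I will believe the shift. The aim stays if potency in CO2 approaches our Aspergillus value, and it goes if both plates are negative. The precedent is only one compound plus triazole findings, so I cannot promise activity. If Friday comes first, I will call the question unresolved and keep the budget line.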